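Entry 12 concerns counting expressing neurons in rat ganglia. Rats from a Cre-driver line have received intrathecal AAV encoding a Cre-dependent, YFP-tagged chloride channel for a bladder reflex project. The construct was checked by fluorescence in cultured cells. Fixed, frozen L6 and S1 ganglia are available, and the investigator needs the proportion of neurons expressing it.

Likely difficulty: Channel fusions visible in culture can be too faint in tissue to classify, even after immunostaining.

Remedy: Detect YFP mRNA by amplified in situ hybridisation. Process negative-control-probe sections alongside, image everything identically, and place the cutoff two standard deviations above their mean neuronal intensity. Report positives over total neurons, counting roughly 300 or more per rat. Quantify leak in virus-injected Cre-negative rats, because uninjected animals cannot show it.

Limit: Support comes from qualitative experience in mice. Accept antibody counts if positives separate cleanly and agree with hybridisation on adjacent sections.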